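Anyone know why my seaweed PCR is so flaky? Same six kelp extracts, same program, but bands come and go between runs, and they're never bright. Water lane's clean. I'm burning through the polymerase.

My best bet is inhibitor carryover. Kelp is full of alginate, fucoidan and polyphenols that come through with the DNA and leave PCR on the edge of failing, so tiny pipetting differences decide whether you get a band. Diluting the extracts often fixes it.

Take two extracts and run each neat, 1:10 and 1:100, using 1 µL per 10 µL reaction to save enzyme, with BSA at 0.4 µg/µL final. Include a water lane and a positive control that amplifies reliably, plus one tube of that control spiked with neat kelp extract. If dilution brightens the bands or the spike suppresses the control, it's inhibition, and you can use the best dilution for all six.

If the spike amplifies well and dilution only weakens the kelp bands, you probably have too little intact template. Check the extracts on a gel or fluorometer, since absorbance can badly overestimate kelp DNA. Then use more template, go to 38 to 40 cycles, or choose a shorter target.

If even the clean control is weak, look at the reagents and setup. Use fresh primer dilutions and dNTPs, thaw and vortex the buffer completely, and make one master mix per run. If the control is bright but clean kelp DNA stays faint, check that the primers suit brown algae and try an annealing gradient, as mismatches also give marginal bands.

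Should dilution not be enough, put the extracts through an inhibitor removal column or try a polymerase sold for crude plant samples. The fallback is to re-extract 10 to 20 mg of young, silica-dried blade in CTAB with 1.4 M NaCl and 2% PVP, followed by two chloroform extractions and a column cleanup. Less tissue usually gives better DNA.

Before pipetting any extract, spin it hard for five minutes and move the top to a fresh tube. Picking up a different amount of slime each time can itself make bands come and go.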